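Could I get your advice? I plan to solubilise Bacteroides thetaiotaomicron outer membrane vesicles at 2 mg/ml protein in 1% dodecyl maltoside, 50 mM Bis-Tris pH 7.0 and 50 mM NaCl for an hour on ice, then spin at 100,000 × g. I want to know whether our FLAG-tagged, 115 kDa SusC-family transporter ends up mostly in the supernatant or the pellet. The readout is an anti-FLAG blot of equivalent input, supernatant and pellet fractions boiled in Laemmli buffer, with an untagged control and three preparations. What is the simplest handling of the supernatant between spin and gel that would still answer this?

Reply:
The handling only needs to ensure that a weak supernatant band means poor extraction, so the question is whether anything in that fraction could hide your transporter on the blot. Dodecyl maltoside is the obvious candidate, because it forms mixed micelles with SDS. Adding a standard fourfold Laemmli concentrate leaves 0.75% maltoside against about 2% SDS, however, which is a comfortable excess for denaturation. Those micelles mainly disturb the bottom of the gel, far from 115 kDa.

Your vesicles also contribute lipid and lipooligosaccharide, much of which will follow the detergent into the supernatant. These likewise run low, so they might spoil a small protein's band but should leave yours readable. Neither 50 mM salt nor 50 mM Bis-Tris at pH 7.0 is enough to upset stacking seriously. A SusC barrel can remain folded in SDS and migrate at an unexpected position, but boiling all three fractions deals with that, and the untagged control identifies unrelated bands.

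Dilution could also produce an apparently empty lane, yet you start at 2 mg/ml, so ten microlitres of supernatant represents twenty micrograms of starting vesicle protein. That should be plenty for an anti-FLAG blot, and the equivalent input lane tells you what full recovery would look like. Precipitating, concentrating or removing detergent would gain you nothing here, while giving a hydrophobic protein a chance to stick or aggregate. Any such loss would fall on the supernatant alone and bias the very comparison you want.

Take the supernatant off, mix three volumes with one volume of fourfold Laemmli buffer, boil it alongside the other fractions and load it directly, with no cleanup. Keep the loadings equivalent as you planned, with the pellet brought back to the original extraction volume. I am very confident that, across your three preparations, this will show whether the transporter is mostly in the supernatant or the pellet, even if the dye front looks untidy.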